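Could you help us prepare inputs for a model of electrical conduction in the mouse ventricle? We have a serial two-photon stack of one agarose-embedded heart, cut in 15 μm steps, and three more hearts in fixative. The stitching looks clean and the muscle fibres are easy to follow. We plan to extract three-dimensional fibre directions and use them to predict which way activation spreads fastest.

Secure the geometry first. Well-matched neighbouring planes can hide a cumulative slide, mostly in one direction, which shears the fibre field and biases predicted conduction. It may reach a few hundred microns, but that estimate comes from a single setup. Since heart fibres really are oblique, aligning on muscle cannot isolate the error.

1. Embed the remaining hearts with spherical fluorescent agarose beads of roughly 90 μm, enough for a few hundred in each image. Each bead marks one lateral position through several cuts.
2. Fit each bead's centre and its uncertainty σ, reject doubtful fits, and match nearest neighbours between sections.
3. Estimate all plane offsets d at once by minimising Σ[(x_i − x_j) − (d_i − d_j)]²/(σ_i² + σ_j²) over beads shared by planes i and j. Set one offset to zero, and treat y identically.
4. Subtract the offsets, inspect their trend with depth, and check that beads reserved for testing no longer slant.
5. Only then extract fibre directions and simulate.

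Treat predictions from the existing heart as provisional unless an independent reference can verify its shape.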